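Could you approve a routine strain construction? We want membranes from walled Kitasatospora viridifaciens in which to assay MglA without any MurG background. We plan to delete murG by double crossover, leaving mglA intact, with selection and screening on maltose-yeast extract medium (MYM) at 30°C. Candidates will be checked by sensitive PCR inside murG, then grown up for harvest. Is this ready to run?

The usual concern would be a leftover murG copy contaminating your assay, since these cells carry several chromosomes, but your internal PCR covers that.

My concern is that you are asking an ordinary growth medium to support the moment when a major biosynthetic enzyme disappears. A newly made mutant can have requirements that its descendants lack. When those go unmet, the screen returns only cells that kept the gene, however healthy the finished strain would have been.

For you, that means candidates on MYM that keep testing positive for murG. You could spend months on them and decide that MglA cannot work alone, abandoning a sound assay.

So it isn't ready. Select this deletion on high-sucrose L-phase medium (LPMA). MYM fails at that stage, even though the established mutant grows and sporulates normally there. This is an empirical point, with no known mechanism or reliable recovery frequency.

Make LPMA from 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, adding 25 mM magnesium chloride and 5% horse serum after autoclaving. Allow about a week for colonies, and use LPMA for all restreaking until the backbone is gone and your PCR is clean. Then go straight to MYM and check for hyphae before growing your harvest, because long osmotic stress can select cells that multiply without walls.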